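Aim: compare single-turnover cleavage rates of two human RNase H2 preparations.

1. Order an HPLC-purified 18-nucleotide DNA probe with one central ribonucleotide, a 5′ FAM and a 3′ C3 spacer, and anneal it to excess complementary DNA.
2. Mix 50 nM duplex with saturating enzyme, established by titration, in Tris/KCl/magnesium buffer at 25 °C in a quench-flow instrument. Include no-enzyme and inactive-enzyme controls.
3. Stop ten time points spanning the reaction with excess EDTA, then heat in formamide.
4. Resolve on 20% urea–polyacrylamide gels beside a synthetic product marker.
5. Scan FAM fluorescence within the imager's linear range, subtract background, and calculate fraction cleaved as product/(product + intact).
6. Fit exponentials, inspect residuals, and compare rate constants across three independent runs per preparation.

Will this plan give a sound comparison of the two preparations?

Let's follow one probe molecule from the syringe to the gel. It starts paired with its complement, and an 18-base-pair duplex in salt and magnesium should be comfortably stable at 25 °C. Excess complement leaves little probe unpaired, and any that remains would mainly lower the amplitude of the curve. The spare DNA could bind some enzyme, but we have established saturation by titration.

On mixing, the duplex is bound and cut just 5′ of the ribonucleotide. We might worry that one preparation contains less active protein and only looks slower. At saturation, however, adding enzyme no longer raises the rate, so neither active concentration nor the wait for binding sets the result. Slow product release is also irrelevant, because each probe needs cutting only once and the gel counts it whether or not the enzyme has let go.

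Next comes the stop, where our molecule must stay as it was at the chosen moment. Excess EDTA removes the magnesium that catalysis requires. A complex already holding metal might finish its cut, but a brief delay would mostly shift the apparent time zero without changing the fitted rate constant. Formamide and heat then unfold the enzyme. Could heating break the ribonucleotide linkage by itself? With magnesium chelated and no strong alkali, that should be slight, and the no-enzyme control would reveal it.

Finally, our molecule runs as either intact probe or a shorter labelled fragment, each carrying one FAM. Taking the ratio within a lane cancels loading differences, while denaturation removes the effects of bound protein on fluorescence. Stray nucleases are unlikely to mislead us, given the blocked 3′ end, short reactions, inactive-enzyme control and product marker. A substantial second kinetic phase should appear in the residuals.

I am fairly confident that none of these risks would distort the comparison. We should go ahead as planned and read the fitted constants as single-turnover cleavage rates under these conditions.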